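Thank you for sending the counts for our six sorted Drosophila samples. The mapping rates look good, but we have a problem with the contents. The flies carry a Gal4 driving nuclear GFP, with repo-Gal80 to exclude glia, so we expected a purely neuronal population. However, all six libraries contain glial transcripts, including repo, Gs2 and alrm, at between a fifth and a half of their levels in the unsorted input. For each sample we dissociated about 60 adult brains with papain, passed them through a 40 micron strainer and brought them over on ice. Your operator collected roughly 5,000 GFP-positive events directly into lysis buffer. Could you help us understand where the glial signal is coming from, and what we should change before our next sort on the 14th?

The likeliest source is glial material travelling with your neurons. Glia wrap neuronal cell bodies tightly, so fragments or whole cells can stay attached, pass the strainer and sort as one GFP-positive event. Repo-Gal80 only prevents glia from expressing GFP. Since glia make up roughly a tenth of brain cells, a few percent contamination could give your numbers.

The next candidate is free RNA from broken cells, which sorting directly into lysis buffer preserves. Less likely, glia are entering the gate themselves, through incomplete Gal80 suppression or autofluorescence.

Before the 14th, stain a few brains with anti-Repo (8D12) and look for GFP-positive glial nuclei. Any substantial overlap means you need a second Gal80 copy or a cleaner driver. We would also suggest a short pilot sort, collecting some events onto a slide with Hoechst. Attached GFP-negative nuclei indicate doublets, although fragments without nuclei will be missed. Compare 5,000 sorted cells by qPCR for Gs2, alrm and nSyb with 5,000 beads spiked into the same suspension and sorted out. Similar glial signal with the beads points to free RNA, while signal only with the cells points to attached material.

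For the sort itself, use freshly activated papain, triturate gently until you see mostly single cells, and wash twice in medium with BSA, spinning at about 300 g for five minutes at 4°C. Please bring GFP-negative brains for setting the gate, and keep an input aliquot. At our end, we should review your previous gates, then use strict singlet gating and purity mode at a low event rate, with DAPI to exclude dead cells and DRAQ5 to reject events with extra nuclei. This will cost yield, so dissect extra brains.

If contamination persists, sorting nuclei removes most attached cytoplasm, though you may need an envelope-tethered or histone GFP, since soluble nuclear GFP can leak out. Your existing libraries remain useful for genes enriched over input, but treat those also expressed in glia cautiously.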